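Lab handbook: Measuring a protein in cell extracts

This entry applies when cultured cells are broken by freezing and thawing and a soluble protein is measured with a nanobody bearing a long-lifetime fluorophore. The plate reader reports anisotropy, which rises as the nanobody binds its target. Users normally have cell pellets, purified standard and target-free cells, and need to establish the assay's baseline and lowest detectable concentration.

1. Lyse with 5 mM MgCl2 and no EDTA, because the next step requires magnesium.
2. Digest samples and blanks with Benzonase-type nuclease, starting with 90 minutes at 37 °C. Even clear, hard-spun supernatant retains DNA and RNA, which can slow the probe and mimic binding.
3. Spin, then compare a nonbinding probe's reading against a no-enzyme incubation, because the benefit varies. Extend digestion until background plateaus.
4. Immunoblot the supernatant, because warming can damage targets.
5. Only now investigate optics or set a detection limit, since earlier readings may include removable background.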